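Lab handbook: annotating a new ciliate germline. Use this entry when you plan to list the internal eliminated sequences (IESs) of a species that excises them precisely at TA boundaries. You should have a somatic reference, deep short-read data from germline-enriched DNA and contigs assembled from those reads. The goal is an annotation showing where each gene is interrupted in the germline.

1. Align the contigs to the reference and retain TA-bounded insertions. These form the core annotation. In Paramecium tetraurelia, doing this with short reads and BLAT omits around one IES in twenty, among them neighbours separated by just one or a few retained nucleotides. In your species, treat a similar gap as something to check for.

2. Map the unassembled reads to the reference and count alignment ends at each position. Reads stop matching where they enter an IES, regardless of whether it assembled. Start with a cutoff near a tenth of mean depth. Exclude positions above roughly twice mean depth or within 500 bp of scaffold ends, where mapping is less trustworthy.

3. Examine TA content only afterwards, so that it remains an independent quality check. Nearly every site should have it. List those without a contig call.

4. Track a few dozen listed sites through every stage, together with simulated close pairs and matched singles. Two accounts compete, with no clear favourite: the aligner could fuse a pair into one insertion with unacceptable ends, or the pair could drop out earlier through repeat masking or broken or IES-free contigs. They need different repairs. Watch for nested and alternative-boundary elements too, since pairs are only part of the loss in Paramecium.

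5. If you see fused pairs being rejected, try resolving each into two TA-bounded deletions around a retained spacer. Demand exact restoration of the somatic sequence. To limit chance solutions, use your species' shortest ordinary IES length as a provisional minimum (26 bp in Paramecium).

6. Accept that rule only when it recovers the test pairs, leaves singles whole and has a sample of real splits verified by spanning reads or sequenced PCR products from independent DNA.

7. Try local reassembly for sites absent from contigs, which offer nothing to split.

Release the core annotation with the read-only sites marked as candidates, and leave splitting off unless step 4 justifies it.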